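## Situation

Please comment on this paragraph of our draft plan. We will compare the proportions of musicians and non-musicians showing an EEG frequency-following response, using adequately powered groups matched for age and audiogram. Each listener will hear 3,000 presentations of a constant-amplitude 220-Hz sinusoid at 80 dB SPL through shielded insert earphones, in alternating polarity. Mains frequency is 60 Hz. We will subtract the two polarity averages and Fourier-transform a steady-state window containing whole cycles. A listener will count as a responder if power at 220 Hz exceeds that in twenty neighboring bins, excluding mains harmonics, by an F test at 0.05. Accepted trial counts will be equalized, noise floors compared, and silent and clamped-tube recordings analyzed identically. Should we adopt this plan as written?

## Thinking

What gets written down for each listener is a yes or no, based on power at 220 Hz relative to its neighbors. For that to mean neural phase locking, the response has to survive the averaging, the noise has to be comparable, and nothing else can supply that frequency.

Could subtraction cancel the response? It would cancel an envelope response, but this tone has a flat envelope. Activity following the waveform reverses with polarity, so subtraction preserves it. That choice is right.

Could the spectrum mislead me? Whole cycles put the signal in one bin, and 220 Hz avoids the mains harmonics at 180 and 240 Hz. Musicians might sit more quietly, but equal trial counts and compared noise floors address that. Silent recordings check the false-positive rate. Nearly everyone might respond at this level, although I am told the groups are adequately powered and have no firm basis for overriding that.

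What else reverses with polarity? Electrical leakage from the earphone does, and shielding and tube clamping cover it. But so does the cochlear microphonic, the hair-cell potential that follows the sound waveform. It survives subtraction and disappears when the tube is clamped, exactly as a neural response would. A steady-state power test discards the latency that could distinguish them.

How much should that worry me here? From general knowledge of these recordings, the microphonic is picked up mainly by electrodes near the ear, while a low tone at 80 dB normally produces a largely neural response along the midline. Matched audiograms make a large cochlear group difference less likely, but a shared microphonic could still create responders in both groups and dilute a neural difference. The paragraph gives no montage, so this remains a modest risk that costs almost nothing to reduce.

I am fairly confident the design is sound. I would adopt it, specifying that responders are scored from a vertex-to-nape channel, and leave the stimulus, controls and statistics unchanged.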